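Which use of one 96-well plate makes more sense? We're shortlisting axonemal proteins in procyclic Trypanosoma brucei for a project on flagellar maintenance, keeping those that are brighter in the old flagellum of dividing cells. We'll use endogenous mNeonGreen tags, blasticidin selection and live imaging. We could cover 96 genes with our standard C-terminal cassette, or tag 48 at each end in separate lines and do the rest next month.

Best answer: Think about what gets a gene rejected. Your filter depends on when a protein arrives, and you see that only after modifying it. Whenever a label interferes with whatever holds a protein back, a latecomer can pass for an ordinary early component.

Your standard cassette replaces the 3′ untranslated region (UTR), a major site of regulation in trypanosomes, and the tag could also upset binding partners. Either might turn a real hit into two evenly lit flagella. You would discard it without a second thought, because the localisation would look perfect.

Take the 48. C-terminal tagging can abolish old-flagellum enrichment in this organism while the protein still reaches the axoneme. The evidence comes from just two related proteins, so nobody can tell you how many hits you'd lose, but they are exactly the sort you want.

Keep the native 3′ UTR in the N-terminal lines, and use mNeonGreen throughout. Compare new and old flagella within each cell by background-subtracted intensity per unit length. Drop a gene when both lines give ratios near one. If only the N-terminal line favours the old flagellum, shortlist it for antibody staining in wild-type cells. If you recover only an evenly bright C-terminal line, mark the gene as unresolved.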